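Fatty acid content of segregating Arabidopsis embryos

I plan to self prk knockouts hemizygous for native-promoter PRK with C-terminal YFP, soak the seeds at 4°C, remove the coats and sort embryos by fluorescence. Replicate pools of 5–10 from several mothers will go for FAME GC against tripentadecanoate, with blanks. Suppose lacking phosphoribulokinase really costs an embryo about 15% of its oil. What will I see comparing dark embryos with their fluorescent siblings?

Selfing a plant with one hemizygous insertion gives about one quarter of embryos with no transgene, one half with one copy and one quarter with two. All are null at the native locus, so the dark quarter lack phosphoribulokinase and the fluorescent three quarters are complemented. Although a knockout seedling cannot support itself by photosynthesis, these embryos develop on a rescued mother that supplies them with sugar, so they can fill and mature. Siblings share that mother and her growing conditions, which leaves embryo genotype as the systematic difference between the pools.

Is a pool of 5–10 embryos enough to show a 15% change? An Arabidopsis embryo holds roughly 5 μg of fatty acid, so each pool provides roughly 25–50 μg, which is ample for GC. Tripentadecanoate corrects for losses during methylation and extraction, and the blanks reveal any background palmitate or stearate. If individual embryos vary by roughly 15%, pools will vary by about 5–7%, and replicate pools compared within each mother will bring the error on the mean difference down to a few per cent. The expected effect is comfortably larger than that.

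Storage oil accounts for more than about nine tenths of the fatty acid in a mature embryo, so total FAME will follow oil closely. A cold soak does not allow appreciable oil breakdown, and removing the coat and attached endosperm treats both classes alike.

You should therefore see about one dark embryo for every three fluorescent ones, with the dark embryos containing roughly 15% less total fatty acid per embryo. For example, if fluorescent siblings give 5.0 μg each, dark ones should give about 4.3 μg. A few individual pools may overlap, but the deficit should be in the same direction across mothers.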